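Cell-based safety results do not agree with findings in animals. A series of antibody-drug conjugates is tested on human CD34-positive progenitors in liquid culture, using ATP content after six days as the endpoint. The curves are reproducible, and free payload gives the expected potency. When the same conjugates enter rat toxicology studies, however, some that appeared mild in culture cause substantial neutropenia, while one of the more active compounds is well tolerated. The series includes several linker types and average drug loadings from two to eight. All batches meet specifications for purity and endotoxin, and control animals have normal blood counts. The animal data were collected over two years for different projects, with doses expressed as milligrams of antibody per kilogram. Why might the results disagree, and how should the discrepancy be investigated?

The likeliest explanation is that the culture measures sensitivity to a fixed concentration of mostly intact conjugate, whereas neutropenia depends on how much payload reaches the marrow over time. However, the rat studies are not yet comparable with each other, so I would start there and work in this order.

1. Put the data on the same basis. At equal antibody doses, loadings of two and eight differ fourfold in payload. Convert both datasets to molar payload, then compare studies by schedule, number of doses, strain and sampling day, since a late bleed can miss the nadir. This needs no experiments and may remove several discrepancies.
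2. Examine linker stability and clearance. Release in circulation can make a mild compound toxic, while low exposure can make a potent one look safe. Incubate conjugates in rat plasma, human plasma and culture medium at 37 °C for up to seven days, measuring drug loading and released payload by LC-MS. Analyze any banked study plasma too. Compare hydrophobicity, which increases nonspecific uptake and appears to track acute marrow toxicity when the payload is MMAE.
3. Check whether the assay represents the right cells. Total ATP can hide selective loss of neutrophil precursors, and maturing myeloid cells secrete proteases that cleave some peptide linkers. Differentiate with G-CSF for 10 to 14 days and count CD15-positive and CD66b-positive cells, or use CFU-GM colonies.
4. Test for species differences. An antibody that binds human progenitors but not the rat target could explain the potent but tolerated compound. Compare rat and human CFU-GM with free payload and a nonbinding conjugate as controls.

The quickest informative experiment is to take four to six conjugates, including both kinds of mismatch and one that agrees, through the plasma and two-species colony assays. If that does not explain the results, run them together in one rat study at matched payload doses, with pharmacokinetics and serial counts around days 4, 7, 10 and 14. With MMAE, injury from neutrophil protease cleavage may be cumulative and missed after one dose. To check, give four weekly doses of protease-sensitive and resistant conjugates of similar hydrophobicity and loading, and compare counts on days 22 and 29.

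Until then, avoid using the ATP assay alone to rank conjugates for safety.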